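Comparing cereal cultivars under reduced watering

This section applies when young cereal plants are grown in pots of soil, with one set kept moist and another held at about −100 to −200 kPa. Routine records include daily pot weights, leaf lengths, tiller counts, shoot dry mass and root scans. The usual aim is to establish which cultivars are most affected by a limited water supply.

1. Measure how hard the soil becomes. Push a 2 mm, 30° cone penetrometer into wet and dry pots, even if the soil is loose and sandy. Drying to −200 kPa can lift resistance from about 0.3 to 1 MPa, beyond the 0.75 MPa that stunts wheat given ample water. Extra nitrate does not prevent this. A simple ranking by stunting may therefore mainly sort cultivars by their response to root impedance.

2. Calibrate resistance and matric potential against water content. Daily weights will then follow both stresses, which arrive sooner in pots holding larger plants.

3. Compare root diameters between treatments. Thickening by a tenth or a fifth in dry pots suggests impedance, because water stress alone tends to thin roots or have no effect. Keep nitrate equal, as it also raises mean diameter.

4. Assess whether the soil restricted uptake. Fit T = a + bS + cR, using final daily transpiration (T), shoot dry mass (S) and root length density (R), then add watering treatment. When size accounts for most of the variance, water supply may have been secondary. Treat this only as support, because watering affects size too.

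5. Apply impedance by itself. Grow the same cultivars in sand columns standing in nutrient solution, keeping the water table 30 cm beneath the surface. About 17 kg on a 14 cm disc gives roughly 0.75 MPa, while foam dummies leave controls near 0.2 MPa. Compare stressed-to-control ratios and rankings with those from pots, since absolute growth differs greatly. Matching responses favour impedance as the cause.

6. Limit the claim. Without these checks, report sensitivity to moderate drying, possibly through hardening, and state that water shortage is unconfirmed. The underlying evidence is narrow and indirect, and supports cultivar agreement only for leaf length in young wheat. Water shortage may dominate with severe drying, sparse roots or media such as vermiculite.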